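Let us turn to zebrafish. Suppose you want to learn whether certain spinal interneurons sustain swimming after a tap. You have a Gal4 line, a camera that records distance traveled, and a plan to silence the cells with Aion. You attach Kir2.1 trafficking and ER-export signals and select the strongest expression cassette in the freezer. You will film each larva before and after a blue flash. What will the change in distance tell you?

It will reflect the cells' normal contribution only if the fish swam normally to begin with. An opsin can disturb behavior before activation, possibly through dark leak or protein overload. The flash may still shorten the swim, so the experiment looks successful while understating the cells' role.

In flies, this is why we start Aion with these signals at 5xUAS, which can silence without the baseline impairment that 20xUAS can cause. Yet we start KCR1, with identical signals, in its validated 20xUAS lines. The right dose depends on the protein. The Aion evidence is narrow, and neither number is a rule for fish.

So let your animals decide. Film unactivated fish under infrared beside driver-only and effector-only siblings. If they differ, first hunt for stray light, because a slow channel accumulates its effects over minutes. Close Aion with 595 nm light and film again. If they still differ, use a weaker cassette. Keep the lowest expression at which fish start normal, are adequately inhibited after opening, and recover after closing.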